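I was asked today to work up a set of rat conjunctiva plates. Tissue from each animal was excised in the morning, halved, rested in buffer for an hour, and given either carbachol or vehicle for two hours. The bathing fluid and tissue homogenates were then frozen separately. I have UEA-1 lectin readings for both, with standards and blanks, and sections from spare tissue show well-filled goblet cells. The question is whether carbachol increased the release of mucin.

The first thing anyone would try is to compare the share of mucin released by the treated and control halves. Is there a reason for me to do more?

I would hesitate if these were outgrowths kept for a week or two and someone wanted proof of ongoing synthesis. Such cells can go on shedding mucin after the MUC5AC message is gone. But this tissue was in the animal that same morning, and I am being asked about discharge over two hours. Emptying existing granules is exactly the response of interest, so the ordinary comparison stands.

I will subtract blanks, check that the readings lie within the standard curve, and convert them to amounts using the dilutions and volumes. For each half, percent release is 100 × amount in fluid / (amount in fluid + amount in tissue). This also allows for pieces starting with different stores. Then I will run a paired comparison with the rat as the unit. Since the lectin binds more than MUC5AC, I will label the result as UEA-1-reactive material released.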